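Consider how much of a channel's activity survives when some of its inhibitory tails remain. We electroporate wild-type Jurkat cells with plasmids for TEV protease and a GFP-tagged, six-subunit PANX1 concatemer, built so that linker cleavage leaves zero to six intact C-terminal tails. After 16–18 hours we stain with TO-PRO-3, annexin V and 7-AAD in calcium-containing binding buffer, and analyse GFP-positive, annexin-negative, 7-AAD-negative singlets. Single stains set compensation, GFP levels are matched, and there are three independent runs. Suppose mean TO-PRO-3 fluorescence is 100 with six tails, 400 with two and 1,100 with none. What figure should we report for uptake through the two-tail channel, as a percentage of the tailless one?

The measured fluorescence combines uptake through the engineered channel with autofluorescence and dye entering by other routes. The six-tail construct is expected to be closed and undergoes the same electroporation, TEV expression and staining, so its value of 100 is the appropriate baseline. Dividing 400 by 1,100 would give 36%, but would credit that background to the channel.

One possible complication is the Jurkat cells' own PANX1. Electroporation causes some apoptosis, and caspases can open native channels before a cell becomes clearly annexin-positive. However, the annexin and 7-AAD gates remove most dying cells, TEV does not cut the native caspase site, and any remaining contribution shared by the three groups is removed by subtraction. With six-tail cells at only 100, that shared contribution is small. To alter the answer materially, the active constructs would have to cause extra early apoptosis within the gate. Lowering the estimate to 20%, for example, would need 100 extra units in the two-tail group alone, equal to the entire baseline. Nothing given suggests this, and it would probably show as a separate bright subpopulation and more annexin-positive cells before gating.

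The figure to report is (400 − 100)/(1,100 − 100), or 30% of the tailless channel's uptake, calculated within each run and then averaged. It describes background-corrected TO-PRO-3 uptake over the staining period at matched expression, and should not be equated with relative current or open probability.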